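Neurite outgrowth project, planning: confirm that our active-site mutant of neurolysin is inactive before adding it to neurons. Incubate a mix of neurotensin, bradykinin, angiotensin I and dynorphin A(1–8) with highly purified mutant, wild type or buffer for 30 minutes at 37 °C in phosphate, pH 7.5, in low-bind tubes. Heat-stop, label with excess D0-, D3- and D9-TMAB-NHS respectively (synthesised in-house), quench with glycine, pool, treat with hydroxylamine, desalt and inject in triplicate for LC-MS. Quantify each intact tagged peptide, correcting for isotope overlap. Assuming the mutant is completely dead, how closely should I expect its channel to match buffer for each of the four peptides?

A dead enzyme should leave as much peptide as buffer does, so I need to ask what else could separate those channels. The mutant might still bind substrate, but at catalytic concentrations it could hold very little, and heating should release that. A contaminating peptidase is unlikely in a highly purified preparation, and low-bind tubes should limit any advantage from having protein present as a carrier.

The labelling sites look fine. Neurotensin has a blocked N-terminus but offers a lysine, and the other three have free N-termini. Phosphate won't compete, glycine prevents cross-labelling after pooling, and hydroxylamine removes tags esterified onto tyrosine or serine. The deuteriums sit around a charged nitrogen, so the three forms should nearly co-elute.

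That assumes the reagents differ only in isotope, though, and ours are three separate homemade preparations. TMAB is normally made by methylating aminobutyric acid with methyl iodide, which can leave iodide in the product. On storage, some may oxidise to iodine, to a different extent in each vial. With label in large excess, even a minor impurity could iodinate a substantial share of the tyrosine, and more slowly histidine. This would happen before pooling, hydroxylamine wouldn't reverse it, and the product would fall outside the mass I quantify. A bad D0 batch would mimic cleavage by the mutant, while a bad D9 batch would push the ratio above one.

Neurotensin has two tyrosines, angiotensin I has one plus two histidines, and dynorphin A(1–8) begins with one. Bradykinin has neither residue.

I therefore expect, fairly confidently, that bradykinin will match buffer within about 10 to 15 percent. The other three may match too, but they carry a real risk of much larger deviations, probably in the same direction as each other. Before using enzyme, I'll label identical peptide aliquots with all three reagents, checking both their ratios and any peaks 125.9 daltons heavier, so that I know which peptides can fairly judge the mutant.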